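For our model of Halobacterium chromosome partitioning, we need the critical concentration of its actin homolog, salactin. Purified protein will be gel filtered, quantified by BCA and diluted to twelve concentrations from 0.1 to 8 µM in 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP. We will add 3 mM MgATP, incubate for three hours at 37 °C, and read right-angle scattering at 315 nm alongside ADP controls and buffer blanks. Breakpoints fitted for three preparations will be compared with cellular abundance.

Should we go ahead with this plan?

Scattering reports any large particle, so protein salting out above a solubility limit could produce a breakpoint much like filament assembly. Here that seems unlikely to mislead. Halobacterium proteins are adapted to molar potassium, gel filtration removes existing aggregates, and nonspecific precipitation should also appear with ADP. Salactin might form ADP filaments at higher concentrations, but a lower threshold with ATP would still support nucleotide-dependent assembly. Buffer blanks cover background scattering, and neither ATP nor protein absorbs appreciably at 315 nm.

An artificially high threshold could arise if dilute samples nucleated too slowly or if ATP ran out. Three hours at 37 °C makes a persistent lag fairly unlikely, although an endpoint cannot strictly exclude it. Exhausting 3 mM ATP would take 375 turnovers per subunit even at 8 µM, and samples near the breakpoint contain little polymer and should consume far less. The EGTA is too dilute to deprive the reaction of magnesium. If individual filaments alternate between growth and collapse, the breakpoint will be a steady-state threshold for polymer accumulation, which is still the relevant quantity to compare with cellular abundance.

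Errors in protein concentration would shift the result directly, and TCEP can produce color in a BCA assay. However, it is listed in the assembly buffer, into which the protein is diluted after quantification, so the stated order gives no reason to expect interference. All of this assumes that assembled salactin is visible to the instrument. Has the most favorable sample ever been shown to rise above its blank? The plan has no such positive control. The answer comes from limited experimental evidence and could not be predicted from the recipe. In this salt, salactin tends to assemble without measurable scattering unless a crowder is present. Bundling into larger scatterers is a plausible but unproven explanation. A flat series could therefore be mistaken for a critical concentration above 8 µM.

Hold the full experiment until you have piloted the top concentration with and without 17.6% PEG 8000, keeping matched blanks and ADP tubes to expose salt crystals or aggregation. Adjust the PEG until ATP gives a clear signal while ADP stays near background, then fit the three preparations in that condition. Crowding may itself move the breakpoint, so also obtain a threshold by ultracentrifugation without PEG before making the comparison with cellular abundance.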